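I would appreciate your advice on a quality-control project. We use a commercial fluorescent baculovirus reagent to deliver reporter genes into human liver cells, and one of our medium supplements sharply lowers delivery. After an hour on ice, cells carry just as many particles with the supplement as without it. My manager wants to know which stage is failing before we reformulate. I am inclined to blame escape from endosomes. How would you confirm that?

Test attachment at 37°C before blaming escape. Cold counts can reflect loose tethering and look normal even when warm cells retain only half as much.

Apply particles with and without supplement for 20 minutes at 37°C, replace with matching medium, and fix after another 100 minutes. Count everything cell-associated, without protease treatment. Separately, label capsid and envelope and compare the proportions of envelope-free capsids. Reduced totals suggest unstable attachment, while a reduced proportion indicates impaired penetration. Both may occur.

This is unproven for your reagent, so follow early counts to check for degradation.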